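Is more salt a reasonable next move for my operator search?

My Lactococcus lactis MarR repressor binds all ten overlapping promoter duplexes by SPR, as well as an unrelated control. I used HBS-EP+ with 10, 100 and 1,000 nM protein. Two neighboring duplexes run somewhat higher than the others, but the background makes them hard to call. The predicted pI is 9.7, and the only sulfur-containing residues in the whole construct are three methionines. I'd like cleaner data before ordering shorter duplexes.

SPR measures bound mass, so high signals can reflect either more occupied sites or heavier bound particles. In MarR proteins that contain cysteine, oxidation can link dimers and may make every probe look positive. For those, you would test fresh 1 mM DTT before touching the salt. Your only sulfur is in methionine, which cannot form disulfides, so that precaution is unnecessary.

Yes, raise the salt. A protein this basic may well be clinging to the phosphate backbone. Compare your present 150 mM NaCl with 225 and 300 mM, matching sample and running buffers and holding protein concentration fixed. Keep the unrelated duplex in each series.

For every duplex, multiply its capture response by the dimer-to-duplex mass ratio and by 0.78 to obtain Rmax. Express the late, reference-subtracted signal as a percentage of that value. Choose the condition that best separates candidates from the control, remembering that too much salt also weakens operator binding.

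If background lingers, try competitor DNA and check for aggregation or surface binding. If your two neighbors emerge clearly, order truncations around their overlap.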